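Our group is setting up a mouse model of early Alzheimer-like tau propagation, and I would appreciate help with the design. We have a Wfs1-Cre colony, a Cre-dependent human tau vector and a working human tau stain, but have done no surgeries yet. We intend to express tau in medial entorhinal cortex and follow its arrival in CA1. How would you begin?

Target the dorsal site, at AP −4.85, ML +3.45 and DV −3.3 mm, and confirm it in your own animals. That placement gives CA1-selective spread. Going just 0.4 mm deeper, to −3.7, sends tau toward the dentate gyrus with weaker CA1 labeling, so choosing Wfs1-Cre is not sufficient.

Begin with a Cre-dependent reporter at each depth. Co-stain for Wfs1 and reelin, and adopt the placement whose axons terminate in CA1 stratum lacunosum while largely avoiding the dentate molecular layer. This matters because the evidence is sparse and establishes no sharp boundary.

For tau, use 700 nl of AAV2/6-Flex-P301L tau at about 3 × 10^11 genome copies per ml, recalibrating if age, volume or serotype changes. At four weeks, classify injection centers and ventral extents blind to hippocampal staining, and analyze ventral placements separately. Tau-positive somata per unit area should be more numerous in CA1 than in the dentate after dorsal injections. To support transfer, confirm largely entorhinal expression at one week and check CA1 for transgene RNA.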